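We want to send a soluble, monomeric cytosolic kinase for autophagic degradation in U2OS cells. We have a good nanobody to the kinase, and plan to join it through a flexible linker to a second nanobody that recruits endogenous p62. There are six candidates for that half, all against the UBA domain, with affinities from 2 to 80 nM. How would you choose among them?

You are recruiting a protein that works as a cluster, so it matters what state it arrives in. Gripping such a protein can undo the cluster, even from a site well away from the domain that holds it together, and an affinity measurement won't reveal that.

Autophagic capture needs many LC3-interacting motifs close together. Either p62 oligomers supply them, or the cargo does by gathering many receptors. A lone kinase molecule can't gather them. With a disruptive recruiter you could therefore have tight binding at both ends and no degradation, and wrongly decide that the kinase is beyond the reach of autophagy.

A UBA nanobody can indeed disrupt p62 oligomers while PB1 remains intact. A degrader made from it clears densely assembled cargo, such as mitochondria, but fails on soluble cargo. This is established for only one binder, and nobody knows the mechanism, so some of your six may be fine.

Choose first for preserved assembly. Run p62 by size exclusion with each candidate in excess over subunits, keeping free nanobody well above its dissociation constant. Use untreated p62 and K7A/D69A as markers, and examine all fractions on gels. Drop candidates that move p62 toward the mutant, and keep those that travel with it in the void. Confirm large particles by negative stain, then test the finished degraders beside a direct fusion of p62 to your kinase nanobody.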